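A plant biologist might assume that a mutant immune receptor which still kills leaf cells is undamaged. Yet some RPS4 mutants pass that test when overexpressed with their partner, although their signaling domain fails alone. Sheer quantity possibly covers the defect, or the whole complex may work differently.

Builders of bacterial sensors can be caught out too. Loading cells with the activator BjaR seems a sure route to a strong response, but the excess turns the reporter on without inducer. Making far less widens the difference between off and on.

Both warn that plenty of protein can make unlike conditions look alike.

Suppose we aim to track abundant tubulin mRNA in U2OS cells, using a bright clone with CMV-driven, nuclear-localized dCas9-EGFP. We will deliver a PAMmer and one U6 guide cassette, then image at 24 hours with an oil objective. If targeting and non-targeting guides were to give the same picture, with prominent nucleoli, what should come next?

The heavily produced protein is now dCas9, and the conditions that blur together are the two guides. Most of it probably carries neither, so rejecting the spacer would be premature, and a brighter clone could add background.

As with the sensor, less protein helps, but here the first move is to supply more partner. A lone cassette can fail even with abundant mRNA. Assemble three to six on one plasmid, each with a U6 promoter, the same spacer, a scaffold and a terminator. Then, if feasible, replace CMV with Tet-On and titrate doxycycline from about 1 µg/mL.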